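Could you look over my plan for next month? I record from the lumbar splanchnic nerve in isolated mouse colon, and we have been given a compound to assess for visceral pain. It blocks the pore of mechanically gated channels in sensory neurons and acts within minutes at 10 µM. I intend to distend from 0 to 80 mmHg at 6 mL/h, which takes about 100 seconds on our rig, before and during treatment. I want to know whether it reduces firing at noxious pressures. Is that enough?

Keep your 0-80 mmHg ramp, and compare the compound with time-matched vehicle preparations. That comparison will answer your question.

A ramp this brief causes trouble when a drug works by reducing neuropeptide release or signalling. The firing it evokes has no detectable substance P component, so such a drug can look inactive unless you distend for about 10 minutes to 120 mmHg. Your compound blocks the channels that convert stretch into an electrical signal. That process operates from the start of any distension, so the usual stimulus already engages your target.

I would run the work as follows.

1. Superfuse with atropine and nifedipine, each at 10 µM, to keep contractions from adding to the discharge. Let resting activity settle.
2. Deliver ramps at 6 mL/h to 80 mmHg, about 10 minutes apart, until consecutive responses agree. Take the last as your baseline.
3. Apply compound or vehicle in separate preparations, assigned at random. Allow the same equilibration time in each group.
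4. Repeat the identical ramp with treatment still present.
5. Subtract resting firing from the rate at each pressure. Divide by the peak increase during that preparation's baseline ramp, and multiply by 100.
6. Compare the pressure-response curves and their areas between groups, counting each mouse once. Look at the upper pressures in particular, since those are your interest.
7. Check the volume needed to reach each pressure, because a change in compliance could alter firing without any action on the nerve.
8. Wash out the compound and repeat the ramp to look for recovery.

If firing falls relative to vehicle while compliance holds steady, you can report reduced mechanosensitivity. If it does not, take that as a negative result at this concentration, within the precision of your data and provided the compound reached the endings.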